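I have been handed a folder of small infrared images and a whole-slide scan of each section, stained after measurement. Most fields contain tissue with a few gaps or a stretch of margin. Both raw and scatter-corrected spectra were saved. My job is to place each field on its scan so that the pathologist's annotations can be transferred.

Spectra and colors share no scale, so mutual information (MI) between cluster labels appeals to me. Yet these scans contain plenty of glass, and MI happily credits a tissue cluster for lying on it. A partly empty window could beat the true one. Merely giving glass a label won't help enough, because MI ignores what labels mean.

I need background identified on both sides. I'll threshold integrated absorbance in the raw spectra, since correction makes empty pixels look absorbing. In the scans, I'll subtract the glass color in optical density and mark near-white pixels. After matching pixel sizes, I'll divide the foreground into eight spectral and ten stain clusters by k-means.

The decisive change is maximizing restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b). MI includes background, m is the fraction of pixels that are background in just one image, and b is the fraction in both. I'll use base two throughout and α = 0.25, with the last term zero if b = 0. Tissue clusters remain free to pair however they fit.

Before transferring annotations, I want matching internal structures, small m, and a location that survives other cluster counts and α from 0.2 to 0.4.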